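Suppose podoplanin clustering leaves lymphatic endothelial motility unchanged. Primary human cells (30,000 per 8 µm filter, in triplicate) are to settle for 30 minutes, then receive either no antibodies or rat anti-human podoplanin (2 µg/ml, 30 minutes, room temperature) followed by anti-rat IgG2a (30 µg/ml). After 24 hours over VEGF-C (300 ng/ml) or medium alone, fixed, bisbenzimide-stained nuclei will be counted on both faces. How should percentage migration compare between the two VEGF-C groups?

Since only one group gets antibodies, anything accompanying them could look like an effect of clustering. I would look first at preservative, particularly in the secondary. If its stock is 0.5 mg/ml with 0.1% sodium azide, reaching 30 µg/ml gives roughly 1 mM azide, falling severalfold as it equilibrates with the lower chamber. You mention no wash, so that could partly inhibit respiration for 24 hours. However, endothelial cells make most of their ATP by glycolysis, so a few tenths of a millimolar is more likely to slow them slightly than to abolish their response. A much more dilute stock would be a greater concern.

The two antibody layers could also bridge neighbouring cells into clumps too large for 8 µm pores. That would matter in suspension, but your cells have already settled and begun attaching, which limits agglutination. Half an hour at room temperature is likewise a brief, reversible pause in a 24-hour assay. Fixation and bisbenzimide come after migration and affect both groups equally.

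I would expect about the same percentage migration in the two VEGF-C groups, calculated as underside nuclei divided by nuclei on both faces, with both above their medium-only controls. Use azide-free or buffer-exchanged antibodies and give both groups the same handling. If the antibody group does come out lower, test an isotype control plus secondary before attributing the drop to podoplanin.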